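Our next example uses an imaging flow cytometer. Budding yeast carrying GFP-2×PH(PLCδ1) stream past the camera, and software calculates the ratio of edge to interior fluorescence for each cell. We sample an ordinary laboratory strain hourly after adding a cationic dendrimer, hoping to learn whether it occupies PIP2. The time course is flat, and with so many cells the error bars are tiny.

Precision cannot rescue a reporter that stays bound. At normal PIP2 abundance, this probe may outcompete a working binder, although that explanation remains an inference. Change the cells by expressing myristoylated p110α to consume part of their PIP2. Verify that the ratio sits between normal and fully cytosolic. Now run active and kinase-dead strains with and without dendrimer. Sequestration predicts a greater fall in the active strain. Back this up without the reporter by checking whether weak, soluble p110α makes growth more sensitive to the dendrimer.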